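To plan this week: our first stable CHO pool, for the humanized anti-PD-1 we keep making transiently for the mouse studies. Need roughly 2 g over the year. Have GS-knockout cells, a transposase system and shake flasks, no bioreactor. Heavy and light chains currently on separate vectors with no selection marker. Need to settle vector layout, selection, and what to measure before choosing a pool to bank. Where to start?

Start by putting both chains and GS into one transposon vector, since cloning is this week's bottleneck. Flasks will be enough: these pools commonly give 1 to 3 g/L in fed-batch, so 3 to 4 L should cover the year. Allow about three months.

1. Give each chain its own strong promoter and polyA, with GS on a weak promoter, all between the repeats matching your transposase. Keep your current antibody sequence so the mouse studies stay comparable. Two transposons let you tune chain ratio, but ideally need two markers.
2. Transfect three or four independent pools plus a no-DNA control, using the supplier's transposon to transposase ratio (often around 4:1).
3. After 48 hours, move to glutamine-free medium at about 0.5 million cells/mL. Passage every three to four days, expecting a viability dip and recovery within two to three weeks while the control dies. Knockout cells usually need no MSX, but a parallel arm at 25 µM is useful insurance against low titre.
4. Freeze a few vials of every pool once viability passes 95%.
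5. Compare pools in 30 mL fed-batch cultures for 12 to 14 days, keeping glucose above 2 g/L. Measure titre, then check purified material for monomer (over 95%), chain assembly, intact mass, glycans and PD-1 binding or blockade against your transient lot.
6. Choose on quality first and titre second. Bank about 20 vials, keep a runner-up, and test for mycoplasma and recovery from thaw. Check that titre holds for 20 to 30 generations.

If every pool gives under about 0.5 g/L, try 50 µM MSX or just grow more. Single-cell cloning isn't worth it for 2 g.

I'd make the whole year's supply in one campaign and freeze aliquots at −80 °C, so every study uses the same lot. Aim for endotoxin below 0.1 EU/mg, since it can distort immunotherapy results, and switch from transient material between studies.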